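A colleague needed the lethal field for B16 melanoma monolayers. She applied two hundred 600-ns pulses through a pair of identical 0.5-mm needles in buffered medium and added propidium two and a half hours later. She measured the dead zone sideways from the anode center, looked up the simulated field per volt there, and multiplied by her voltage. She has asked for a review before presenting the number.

A quick calculation like this would misstate the field if gas had coated the thin cathode, as can happen with lethal pulses lasting around 100 µs or more. Hers lasted 600 ns, far below that range, so she has no need for a wider cathode. She also stained after resealing and well before overnight regrowth could narrow the lesion. Her calculation stands, and she should present it for that pulse train. Agreement among laboratories is uneven, so the routine check that another voltage returns the same value remains worthwhile.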